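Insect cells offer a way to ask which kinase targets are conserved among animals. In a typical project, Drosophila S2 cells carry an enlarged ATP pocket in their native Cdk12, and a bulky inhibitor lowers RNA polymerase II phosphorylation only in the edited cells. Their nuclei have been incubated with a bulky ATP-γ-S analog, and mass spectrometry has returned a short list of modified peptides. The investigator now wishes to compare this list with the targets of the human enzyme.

A quick comparison would suggest that the fly enzyme has few targets, when the reaction may just have labeled them poorly. Responding to an inhibitor does not establish that a kinase transfers enough thiophosphate for detection. The enzyme may be scarce, or its sites may already carry phosphate.

Unless labeling is already strong, specific and inclusive of known substrates, repeat the experiment after expressing additional tagged, analog-sensitive Cdk12 in the edited cells. Verify the higher level by immunoblot, and show that cyclin K co-precipitates, since activity requires it. Before returning to the spectrometer, alkylate samples with p-nitrobenzyl mesylate and blot for thiophosphate ester. The supplemented nuclei should clearly exceed the original ones. Recovery may rise severalfold, but support across kinases and species is thin, making this check essential.

Accept sites shared by all replicates, using at least two, and absent from both wild-type nuclei given analog and supplemented nuclei given ordinary ATP. Because surplus enzyme can modify unnatural targets, test candidates by inhibition at native expression. An undetected protein may still be a conserved substrate.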